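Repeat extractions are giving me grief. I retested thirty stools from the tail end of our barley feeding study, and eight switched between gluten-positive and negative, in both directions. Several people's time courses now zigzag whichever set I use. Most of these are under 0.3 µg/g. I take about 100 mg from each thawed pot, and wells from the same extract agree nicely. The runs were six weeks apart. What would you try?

I'd homogenise the whole stool before weighing anything. Gluten peptides are patchily distributed, so two 100 mg scoops can easily fall on opposite sides of the cutoff. Agreeing wells only show that the assay is precise after extraction, and flips in both directions argue against degradation or a simple calibration shift.

1. Find where the scatter arises. Take four to six of the discordant stools and extract three separate spots from each. Then mix each remainder thoroughly, extract three more portions, and run everything on one plate. If mixing tightens the replicates, sampling is your problem.

2. Improve the sampling. Knead the stool in a sealed bag or use a paddle blender for about two minutes, then freeze single-use aliquots. For hard stools, make a slurry with a weighed amount of water, remembering that dilution costs sensitivity. Extracting 0.5 g with proportionally more buffer also helps.

3. If mixed portions still disagree, tighten the extraction. Match buffer volume to actual weight, disperse the stool completely, and fix the incubation time, temperature, shaking and spin.

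4. If both sets agree well, look at variation between runs. Check whether the kit lot changed, and assay aliquots of the same extracts on three days. From now on, keep each person's series on one plate and include a low positive stool pool, extracted afresh each run.

5. Allow for a grey zone. Some flipping near the cutoff is inevitable. With an overall CV of 20%, for example, a true 0.20 µg/g will read anywhere from about 0.12 to 0.28. Call results within two standard deviations of the cutoff equivocal.

For the existing data, plot concentrations and apply one rule throughout, such as averaging two independent extractions. Some zigzagging will probably survive because successive stools really do differ. After gram doses of gluten, peptides can reappear a week or so later despite several negative days, though the timing may differ with barley foods. Consecutive negatives therefore don't prove clearance, so report each person's last positive and how long you sampled beyond it, and check whether your conclusions hold with either run.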